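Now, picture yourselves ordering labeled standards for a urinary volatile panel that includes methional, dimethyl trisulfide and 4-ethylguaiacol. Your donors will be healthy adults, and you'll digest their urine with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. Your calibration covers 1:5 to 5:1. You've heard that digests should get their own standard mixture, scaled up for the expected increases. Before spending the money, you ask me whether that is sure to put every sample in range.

No, though it is the right thing to try first. The typical rises are a useful guide, but treated concentrations vary about two- to twentyfold among people, depending on the compound.

What you mustn't do is write the order by looking at functional groups. You would see nowhere obvious to conjugate methional or dimethyl trisulfide and budget for no increase. In fact, both typically climb something like ten- to fifteenfold. We don't know how, but it's usually enough to overshoot your curve.

So buy enough for a pilot. Take one urine and measure it fresh, digested, and incubated with the enzyme left out. Measure enzyme in buffer as well. If only the digest goes up, there's nothing to correct. If urine goes up without enzyme, correct for that or incubate for less time. If the blank is high, subtract it or switch enzyme.

For your opening spike, take the expected fresh concentration times the urine volume times the rise. Use about twelve for the sulfur compounds and, more tentatively, twenty-five for 4-ethylguaiacol. Adjust until the ratios fit, then order from those measured amounts, with extra for reruns.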